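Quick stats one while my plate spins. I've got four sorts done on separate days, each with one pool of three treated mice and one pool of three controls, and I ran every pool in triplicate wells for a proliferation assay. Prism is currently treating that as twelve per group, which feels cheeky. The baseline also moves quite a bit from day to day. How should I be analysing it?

Your n is four per group, paired by day. The wells are technical replicates, and pooling makes each set of three mice one experimental unit.

1. Average each triplicate, giving one treated and one control value per sort.
2. Enter these in a Prism Column table with two columns and one row per day.
3. For counts or CPM, run a two-tailed ratio paired t test. It compares fold changes within each day, which handles a baseline that scales everything up or down. For percent divided, I'd use an ordinary paired t test. Choose before looking at the P values.
4. Plot the four pairs joined by lines, and report the geometric mean ratio (or mean difference) with its 95% confidence interval. In the legend, state four independent experiments, three mice per pool and triplicate wells.

If you also have several doses or stimuli, use a two-way repeated measures ANOVA on the means, with both factors matched by day.

Avoid setting each control to 100% and running an unpaired test, because that erases the control variance. Skip Wilcoxon too, since four pairs can never give a two-tailed P below 0.125. For more power next time, extra sorts will buy you much more than extra wells.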